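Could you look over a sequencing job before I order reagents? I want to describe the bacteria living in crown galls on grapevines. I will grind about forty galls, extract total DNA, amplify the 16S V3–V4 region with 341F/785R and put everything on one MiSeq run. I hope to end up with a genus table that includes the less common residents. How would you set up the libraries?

Replace 785R with a reverse primer whose 3′-terminal base matches bacteria but mismatches grapevine chloroplast, choosing the position from an alignment. Order it with one phosphorothioate bond between the last two bases, or amplify with non-proofreading Taq.

Your current pair would spend nearly the whole run on vine DNA, mostly chloroplast. The mismatch nearly eliminates chloroplast reads from galls, although mitochondrial reads remain. Proofreading polymerases can cut off a mismatched base and restore amplification, hence the bond or Taq. Both precautions work on other templates, but their benefit for chloroplast is unproven. Oddly, the grapevine suppression is known only with a proofreading mix and an apparently unprotected primer. That is unexplained, so don't count on repeating it.

Check coverage in SILVA, expecting to lose nearly all Cyanobacteria and some Chloroflexi, Planctomycetes and Synergistetes. Since results differ between labs, sequence three extracts and a blank with both pairs under identical conditions. Count chloroplast, mitochondrial and bacterial reads separately. If chloroplast nearly vanishes, use the new primer for all forty galls and budget depth from the lowest bacterial fraction.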